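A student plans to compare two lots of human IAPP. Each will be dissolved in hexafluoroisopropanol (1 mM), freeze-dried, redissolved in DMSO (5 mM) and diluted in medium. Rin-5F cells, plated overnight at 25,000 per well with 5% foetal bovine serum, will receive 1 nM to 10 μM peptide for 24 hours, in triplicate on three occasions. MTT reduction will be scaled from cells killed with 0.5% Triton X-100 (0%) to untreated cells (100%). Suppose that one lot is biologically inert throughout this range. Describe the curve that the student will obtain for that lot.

Let's ask what MTT relies on. It was developed for counting cultured cells, assuming that each living cell makes about the same amount of formazan whatever the treatment. Amyloid peptides can break that assumption by altering formazan trafficking, lowering the signal without killing cells. But that is itself a biological activity, which our inert lot lacks. Nor would we expect 10 μM peptide to reduce the dye appreciably by itself.

Now we check the solvent, because the untreated wells have none. Freeze-drying removes essentially all the hexafluoroisopropanol. Going from 5 mM to 10 μM is a 500-fold dilution, so we have 0.2% DMSO at the top dose and 0.02% at 1 μM. A convincing decline over 24 hours would usually take roughly 0.5 to 1% or more. We might lose a few percent at most, probably within well-to-well scatter, which a matched vehicle well would confirm.

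So we draw an essentially flat line at about 100% MTT reduction from 1 nM to 10 μM, with points scattered a little above and below it. There is no sigmoidal fall towards the Triton baseline and no IC50 to fit.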